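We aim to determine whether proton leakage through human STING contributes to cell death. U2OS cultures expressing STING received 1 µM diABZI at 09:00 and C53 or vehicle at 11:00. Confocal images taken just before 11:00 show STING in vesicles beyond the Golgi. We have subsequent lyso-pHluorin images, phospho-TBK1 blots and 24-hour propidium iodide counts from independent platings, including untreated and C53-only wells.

STING can activate TBK1 even when trapped in pre-Golgi puncta, so preserved phosphorylation does not establish normal transport under C53. This matters when C53 precedes or accompanies the agonist, because a lost response might then reflect failed Golgi arrival. Findings on that effect differ among labs, and anyone dosing that way should check localization.

Here, C53 followed diABZI by two hours, and the images place STING beyond the Golgi beforehand. The compound cannot have prevented a journey already completed. We will therefore analyze these data as an ordinary inhibitor comparison.

For each well, the dead fraction will equal propidium iodide-positive cells divided by all cells. We will subtract the untreated value from diABZI alone, and the C53-only value from diABZI plus C53. These differences will be compared within platings and reported with a 95% confidence interval.

Reduced death together with reduced lyso-pHluorin signal will be read as pharmacological evidence that the channel contributes, allowing for other C53 effects. LC3-II will not be used to judge inhibition, because it saturates by two hours and is not then reversed.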